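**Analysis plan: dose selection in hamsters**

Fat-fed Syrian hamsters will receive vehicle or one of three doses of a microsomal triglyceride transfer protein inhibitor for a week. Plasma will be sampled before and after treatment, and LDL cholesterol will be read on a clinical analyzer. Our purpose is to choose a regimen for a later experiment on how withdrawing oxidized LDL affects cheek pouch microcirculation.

Select the lowest tolerated dose that reduces oxidized LDL per mL of plasma by more than measurement error and variation among vehicle animals. Quantify it with the E06 antibody in fixed volumes, adding EDTA and antioxidants at collection.

Ranking by cholesterol could pick an ineffective regimen, because half the particles, each twice as oxidized, supply the original exposure. Short secretion blockade can have approximately this effect in mice, although its relevance to hamsters needs this direct check. If no dose qualifies, add a treatment that limits oxidation, with its own control, and reassay.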